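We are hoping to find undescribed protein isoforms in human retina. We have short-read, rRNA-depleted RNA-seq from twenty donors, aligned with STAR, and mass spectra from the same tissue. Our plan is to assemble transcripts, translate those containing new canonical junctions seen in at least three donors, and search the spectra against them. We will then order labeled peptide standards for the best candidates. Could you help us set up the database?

Clean the alignments before translating anything, because a false intron can become a protein that never existed. STAR sometimes bridges neighboring repeat copies to accommodate an unspliced read with mismatches. Such junctions can be canonical, well anchored and shared among donors, so your criteria would admit them. In brain, depletion raises the affected share of spliced alignments about five- to eightfold over poly(A) selection, and I would take the same risk seriously in retina.

First, apply EASTR to each BAM and your guide annotation. It looks for similarity between 100-base windows at the two splice sites, counts genomic copies of the matching segments, and asks whether the joined exonic sequence maps without a gap. Second, remove the flagged alignments, leaving other repeat-overlapping junctions alone. Third, check that removals are mainly unannotated and have low SpliceAI scores. Fourth, assemble, inspect any lost tandem family members, and translate only the filtered transcripts.

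Passing does not prove that a junction is real, so confirm your shortlist by RT-PCR and sequencing before buying standards.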